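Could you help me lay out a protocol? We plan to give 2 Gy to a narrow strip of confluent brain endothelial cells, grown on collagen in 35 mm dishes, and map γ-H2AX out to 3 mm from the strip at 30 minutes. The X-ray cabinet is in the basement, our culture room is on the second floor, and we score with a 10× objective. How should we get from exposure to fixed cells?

Start with the stairs. You would be moving a liquid while the cells beneath it are using it to communicate. Stirring sounds as though it should spread a signal, but when each cell must be triggered to release a fresh supply, sweeping away the local build-up can interrupt the chain.

Your cells appear to pass the message outwards in this way, through ATP release and calcium, and sloshing probably dilutes the messengers into the bulk medium. The evidence is thin, but in these cultures movement can lower damage even 1.5–3 mm from the field. A trip upstairs would probably make the response look weaker than it is.

So set up a warm platform in the cabinet, add any drugs beforehand, and leave the dishes motionless from irradiation until you fix them there at 30 minutes. Don't change the medium in between. Treat shams identically, and subtract their percentage of positive nuclei in each distance bin. If most dishes have to travel, compare some with stationary ones fixed at the same time, each with its own shams. Without that comparison, report the transported values as probable underestimates.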